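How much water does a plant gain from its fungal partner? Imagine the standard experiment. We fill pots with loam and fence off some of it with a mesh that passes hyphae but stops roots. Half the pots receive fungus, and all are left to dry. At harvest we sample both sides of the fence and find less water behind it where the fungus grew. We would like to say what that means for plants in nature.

Think about the control before you subtract it. In nature, water flows toward roots through connected pores without any fungal help. In our pot, drying loam may pull away from the mesh, however carefully we packed it. Water gets stranded, and a fungus that merely reconnects the two sides looks impressive.

So we ask what the fence does by itself. Pack several fungus-free cores to match your pots, and lay mesh across the middle of half. Saturate them, put tensiometers above and below the middle, and weigh them as the tops evaporate. At similar flow, does mesh enlarge the potential difference? Then you have a barrier.

Now use the retention curve to turn each pot's outside moisture into an upper reading. Look up the lower reading in each kind of core and turn it back into moisture. Controls should land on the mesh value. If colonized compartments land on the no-mesh value, restored flow explains them. Only further drying suggests more.

The evidence is slender, and shrinkage and bridging are inferred, so run this on your own soil.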